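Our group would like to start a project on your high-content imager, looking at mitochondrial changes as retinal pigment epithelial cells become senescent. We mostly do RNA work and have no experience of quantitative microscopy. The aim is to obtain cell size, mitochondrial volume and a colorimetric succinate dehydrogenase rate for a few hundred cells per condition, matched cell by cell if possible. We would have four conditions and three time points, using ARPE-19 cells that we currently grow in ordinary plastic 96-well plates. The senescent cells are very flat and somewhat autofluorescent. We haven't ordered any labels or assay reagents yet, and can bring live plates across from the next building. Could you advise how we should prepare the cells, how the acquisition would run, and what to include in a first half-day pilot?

Matching cell by cell should be feasible, by imaging live fluorescence first and then succinate dehydrogenase (SDH) in the same fields.

- Seed subconfluently in black, thin-bottom imaging plates, one per time point, as ordinary plastic blurs stacks. Bring them over warm.
- Order CellLight Mitochondria-GFP (add 24 hours ahead) rather than MitoTracker Green, which can lower SDH rates. If autofluorescence swamps GFP, try MitoTracker Deep Red (50 nM, 30 minutes), though it might also inhibit. Add Hoechst, and calcein red-orange AM for outlines. For SDH, order nitroblue tetrazolium, succinate, methoxy-PMS, azide, digitonin and malonate.
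- We would take stacks, permeabilise, add reagents, then record brightfield every 30 seconds for ten minutes, a few wells at a time.
- For the pilot, bring six wells each of proliferating and senescent cells to cover unstained, malonate and SDH-only controls, plus three digitonin doses. Check that labelled and SDH-only rates match.

Keep one mitochondrial label throughout, as volumes differ between labels. In very flat cells, mitochondrial area may prove more reliable than volume.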